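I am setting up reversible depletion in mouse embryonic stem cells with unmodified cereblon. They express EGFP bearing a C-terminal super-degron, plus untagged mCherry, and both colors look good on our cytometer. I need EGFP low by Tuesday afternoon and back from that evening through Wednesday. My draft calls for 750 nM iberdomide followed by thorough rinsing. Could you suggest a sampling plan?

The natural first move is to compensate for mouse cereblon with plenty of drug and trust the rinses. At 750 nM, though, expect EGFP to rebound 3 h after washing and be falling again by 6 h, even if you wash a second time.

Use 10 nM as your starting point. It works nearly as fast in cells like yours, leaving a little over a tenth after 6 h. Roughly 70% of the original signal should be present 3 h after removal, with a similar amount on Wednesday.

As this line is new, run 1, 3 and 30 nM alongside it. Treat for 6 h, then rinse each into drug-free medium, keeping equally rinsed vehicle controls and continuously dosed controls. Measure before dosing and at 0, 3, 6 and 24 h after rinsing. From geometric means in the mCherry-positive gate, calculate (EGFP − background)/mCherry relative to vehicle.

Settle on the least drug that gives adequate depletion with both later readings holding near or above the 3 h reading. Should they sag, cut the concentration first.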